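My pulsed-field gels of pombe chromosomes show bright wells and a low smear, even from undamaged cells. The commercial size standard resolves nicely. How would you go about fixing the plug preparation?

I'd suspect incomplete wall digestion, trapping DNA in the wells, plus nuclease damage producing the smear.

Harvest log-phase cells, wash in cold 50 mM EDTA, and digest with about 1 mg/ml Zymolyase 100T in buffered 1.2 M sorbitol with EDTA at 37°C. Continue until about 90% lyse in SDS under the microscope, usually 30 to 60 minutes. Embed gently in low-melting agarose at 50 to 100 million cells per plug, plus a half-density set to test overloading.

Move promptly into 0.5 M EDTA, 1% sarkosyl and 1 mg/ml fresh proteinase K at 50°C for 48 hours, changing once, then wash thoroughly.

Run a known good pombe plug alongside. If that also fails, try 1.5 to 2 V/cm with 30 minute switches, since smaller standards don't validate pombe conditions.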